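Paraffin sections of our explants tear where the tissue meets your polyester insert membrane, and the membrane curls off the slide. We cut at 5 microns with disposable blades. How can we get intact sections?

The membrane and tissue usually separate because polyester is tougher than wax and does not take it up. Cut out the membrane with the fixed explant attached, encase it in 2% agarose, and process with three wax changes of 45 to 60 minutes. Embed it on edge in a hard paraffin.

Chill the block, use a fresh blade and cut slowly, with the membrane nearly perpendicular to the blade edge so that it is cut a little at a time. Try 7 microns if tearing persists. Float briefly at about 40°C, collect on charged slides, drain well and dry overnight at 37°C before baking. Keep antigen retrieval below boiling.

Existing blocks can be melted and reoriented. If you don't need the interface, ease the fixed explant off before processing. If you do and paraffin still fails, use resin.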